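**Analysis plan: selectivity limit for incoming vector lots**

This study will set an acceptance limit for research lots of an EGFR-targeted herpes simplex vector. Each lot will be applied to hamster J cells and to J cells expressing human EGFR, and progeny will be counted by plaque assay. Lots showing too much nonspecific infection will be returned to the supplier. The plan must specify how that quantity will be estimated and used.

**Rationale.** Untreated parental yield will not define nonspecific infection. This virus replicates in parental J cells at roughly a hundredth of its yield with human EGFR, probably entering through hamster EGFR, and cetuximab brings that yield down to background. A limit based on the raw parental titer could reject a lot for specific infection.

**Conditions.** Every lot will be tested on both lines with no antibody, with cetuximab, and with isotype antibody. Both antibodies will be used at 83 µg/mL during a 1-hour pretreatment, the 1.5-hour exposure, and the following 24 hours. Parental cells will also be stained for EGFR.

**Classification.** Parental yield lost with cetuximab but not isotype will be classed as specific. Its target will be described as probably hamster EGFR, since certainty would require a knockdown or knockout. A loss with both antibodies will prompt investigation of a nonspecific antibody effect. An unchanged yield will count as background only if the blocker works in engineered cells and is either the free targeting antibody or known to block the hamster receptor.

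**Completeness.** Before blocked values enter any calculation, a cetuximab titration must reach a plateau, with the remaining yield approaching that of a vector bearing an irrelevant antibody. An incomplete block in engineered cells could add more error than the small parental signal does.

**Calculation.** Given a complete and specific block, the initial analysis within each line will be:

Blockable yield = unblocked yield − blocked yield.

This will be reported as yield, which need not scale with the number of particles entering. The untreated engineered-to-parental ratio will be reported separately, as the correct measure of the gain from human EGFR.

**Decision.** Runs that fail the blocking checks will be repeated. The acceptance limit will be set on the yield remaining under a verified block, and blockable parental yield will not count toward it.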